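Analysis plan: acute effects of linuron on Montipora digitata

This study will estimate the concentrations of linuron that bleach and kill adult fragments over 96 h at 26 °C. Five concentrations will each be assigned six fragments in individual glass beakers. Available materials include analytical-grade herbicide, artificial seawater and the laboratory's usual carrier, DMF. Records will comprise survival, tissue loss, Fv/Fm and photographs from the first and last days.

The primary analysis will use solvent-free exposures. Agreement between carrier and seawater controls on the listed endpoints will not count as evidence of an inert carrier. Those endpoints can be insensitive to DMF at around fifteen times the conventional 100 µL/L cap, although mesenterial filament ejection can occur beneath the cap.

Treatments will be diluted from seawater stirred with excess linuron in glass for at least 48 h at 26 °C, taking the central 80% after an hour's settling. Solutions will be changed at 48 h, or earlier if losses exceed 20%. Mean measured concentrations will replace nominal ones when recovery is outside 80–120%. Conclusions will follow the smaller of the LC50 and the bleaching EC50, with bleaching measured as greyscale brightness gain.

Any run requiring DMF will target a constant 6 µL/L or less and include both controls. Because the onset is poorly defined and untreated fragments occasionally eject filaments, ejection and deep polyp retraction will be scored stereomicroscopically in both. Higher frequencies with DMF will trigger solvent reduction and a label of potentially confounded.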